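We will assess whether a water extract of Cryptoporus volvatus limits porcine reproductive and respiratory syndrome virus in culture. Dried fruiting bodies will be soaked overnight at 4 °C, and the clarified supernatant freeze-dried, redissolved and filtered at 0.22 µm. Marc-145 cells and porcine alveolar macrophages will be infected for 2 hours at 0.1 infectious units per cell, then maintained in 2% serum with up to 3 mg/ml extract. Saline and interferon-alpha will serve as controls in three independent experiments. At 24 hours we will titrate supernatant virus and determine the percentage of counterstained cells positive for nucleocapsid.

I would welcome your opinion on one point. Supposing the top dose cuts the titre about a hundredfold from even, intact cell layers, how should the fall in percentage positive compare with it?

I start with what each measurement counts. Titre reflects the infectious particles released, whereas staining scores a cell as positive whether it makes much virus or very little. At 0.1 infectious units per cell, I expect roughly 10% of cells to be infected before the extract arrives. Twenty-four hours allows about two replication cycles, so the untreated layers might reach roughly 30 to 60% positive, depending on cell type.

If the extract blocks release or spread, those first cells will still stain, and the percentage can fall only to about 10%. If it also suppresses replication within them, some will drop below the detection threshold and the percentage will go lower. Either way, fewer positive cells and less virus per cell multiply together in the titre.

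Could toxicity explain the lost virus? Cell loss would have to be massive to give a hundredfold drop, and even, intact layers rule that out. Subtler metabolic stress remains possible, but it would affect the interpretation of selectivity more than this comparison. I also wonder about extract carried into the titration, but at endpoint dilutions of a thousandfold or more, only about 3 µg/ml or less remains, which is unlikely to matter.

I therefore expect the percentage positive to fall clearly, but by much less than the titre, probably severalfold to around tenfold. As a rough illustration, a fall from 50% to 10%, with twentyfold less infectious virus per positive cell, gives your hundredfold reduction. Such a gap would be fully consistent with antiviral activity.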